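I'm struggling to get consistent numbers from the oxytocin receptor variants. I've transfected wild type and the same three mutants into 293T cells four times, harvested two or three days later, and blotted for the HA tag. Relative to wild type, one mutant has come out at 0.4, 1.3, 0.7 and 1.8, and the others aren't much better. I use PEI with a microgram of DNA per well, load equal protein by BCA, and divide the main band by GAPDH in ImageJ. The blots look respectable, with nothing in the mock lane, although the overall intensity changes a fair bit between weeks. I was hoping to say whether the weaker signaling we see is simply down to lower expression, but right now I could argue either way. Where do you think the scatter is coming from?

Most likely it's transfection variability, which neither BCA nor GAPDH corrects for. Harvest time comes next, since expression can change considerably between days two and three. The third suspect is quantification: GAPDH saturates easily, and the main band may miss receptor in glycosylated smears or aggregates.

First, rerun your saved lysates together, with a twofold dilution series of wild type. If the ratios converge, blame the blotting. If they still scatter, it arose in the cultures or sample preparation.

Next time, remeasure the DNA, make three independent PEI mixes per construct, and include 50 to 100 ng of GFP plasmid in each microgram to normalize for delivery. Seed equal cell numbers and always harvest at 48 hours. Warm samples at 37°C for 30 minutes rather than boiling, quantify all receptor-specific signal within the linear range, and use a total protein stain for loading.

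For your signaling question, surface expression matters more. If the HA is extracellular, use anti-HA flow cytometry or ELISA on intact cells from the same transfection as the signaling assay. Titrate wild-type DNA from about 30 ng to 1 µg, topping up with empty vector, and plot response against surface level. A mutant below that curve has a defect that expression doesn't explain. If transients stay noisy, move to single-site stable lines such as Flp-In.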